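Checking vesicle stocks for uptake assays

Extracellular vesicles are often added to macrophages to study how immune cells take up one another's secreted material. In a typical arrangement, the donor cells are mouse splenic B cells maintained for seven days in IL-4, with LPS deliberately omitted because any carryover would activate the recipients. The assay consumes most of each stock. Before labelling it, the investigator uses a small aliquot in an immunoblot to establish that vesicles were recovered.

The appropriate marker for such stocks is CD9. Omitting LPS from the donor culture also changes the tetraspanin profile of the harvested vesicles. CD81 blots strongly after LPS stimulation, and CD63 after combined LPS and IL-4, but neither is dependable after IL-4 by itself. An antibody borrowed from a protocol for LPS-activated cells may thus condemn a sound stock, whereas CD9 remains detectable under all three regimens.

Approximately 10 µg of protein is separated under non-reducing conditions. Donor cell lysate and a mock isolate from unused medium are included, the latter to account for CD9 from serum. The region below 50 kDa is probed for CD9 and the region above for calnexin. A satisfactory stock has clearly more CD9 than the mock isolate and lacks the calnexin band seen in the lysate.

These expectations have limited, qualitative support, and an invisible marker may simply be scarce. The antibody should be verified on a trial stock. If the donor species, age, stimulus or culture period differs, all three tetraspanins should be compared first.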